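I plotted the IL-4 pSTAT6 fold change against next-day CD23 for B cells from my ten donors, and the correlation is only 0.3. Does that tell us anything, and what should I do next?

It tells you very little yet. With ten donors, a correlation of 0.3 has a 95% confidence interval of roughly -0.4 to 0.8, which fits both no relationship and a strong one. A modest correlation would also be reasonable biologically, since pSTAT6 is a snapshot taken within minutes, while CD23 reflects a day of signaling, feedback and shedding.

I'd first replot what you have. Fold change depends heavily on the unstimulated pSTAT6 signal, which is mostly background, so try stimulated minus time-matched unstimulated median fluorescence for both readouts. Use CD23 intensity, since percent positive tends to hit a ceiling. Color the points by run day, and see whether one donor drives the result. If you stained IgD and CD27, gate on naive cells, because the naive to memory ratio varies between people and affects CD23.

Next, find out whether each measurement is repeatable. Run the same donors, or at least five or six spanning the range, from separate vials on two days, splitting each thaw between both assays and including a common reference donor. If the donors don't keep roughly the same order within an assay, fix that first, because two noisy measurements can't correlate well.

Build a dose response into that repeat, since saturating IL-4 can hide differences in sensitivity. Rest the cells for one to two hours, then use 0, 0.01, 0.1, 1 and 10 ng/mL, reading pSTAT6 at 15 minutes and CD23 at 24 hours. Compare both the approximate EC50 and the maximum. If cells allow, add pSTAT6 at four hours, as sustained signaling may track CD23 better than the peak does.

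If a donor repeatedly gives high pSTAT6 but little CD23, one candidate is IL-13Rα1-LOR1a, a truncated receptor isoform that triggers pSTAT6 but dampens later responses. It may matter less for IL-4, which can bypass IL-13Rα1, so see whether IL-13 gives a larger mismatch before measuring both isoforms by qPCR.

If both assays repeat well and the relationship matters to your project, add donors. You'd need about 30 to detect a true correlation of 0.5 with 80% power, and about 85 for 0.3. If you only need a measure of IL-4 responsiveness, skip that expense and rank on CD23 induction, keeping pSTAT6 for questions about receptor signaling.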